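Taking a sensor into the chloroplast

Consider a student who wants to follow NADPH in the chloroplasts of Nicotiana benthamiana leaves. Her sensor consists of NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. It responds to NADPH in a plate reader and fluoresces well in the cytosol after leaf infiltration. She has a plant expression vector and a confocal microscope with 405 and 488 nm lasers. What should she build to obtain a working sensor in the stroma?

Her first design decision is to shorten the linker to 30 residues. It is tempting to attach a transit peptide to the proven construct, but activity and cytosolic expression do not show that a protein can enter an organelle. With 45 linker residues, this fusion can fail to accumulate in either chloroplasts or mitochondria. With 30, it reaches both and responds to NADPH essentially as well.

Her main construct should encode, in order, the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, the 30-residue Gly/Ser/Ala linker and roGFP2. For human mitochondria, the usual cytochrome c oxidase subunit 8 presequence would suffice. She should build the 45-residue version in parallel with the same transit peptide. Stronger targeting signals and different linker compositions are only untested extras.

Next she images both variants against a chloroplast marker such as chlorophyll fluorescence. A diffuse cytosolic glow points to failed targeting. A dark leaf is ambiguous, since poor expression or degradation could also explain it. Protease protection can establish that the protein lies inside the organelle.

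The variant that localizes must also sense. She tests the purified dimer with NADPH, as the monomer is unresponsive, and perturbs NADPH supply in the leaf. Her negative control has the same linker, with all four NTRC active-site cysteines replaced by serines. Even this control responds to dithiothreitol and peroxide, so those reagents cannot demonstrate NADPH sensing.

Finally, she calibrates the 405/488 nm excitation ratio by fully reducing and oxidizing the sensor within chloroplasts, and follows time-matched untreated tissue to detect drift.

The linker effect is known only qualitatively and for this one sensor. Its mechanism is unexplained, and length has not been separated from exact sequence. For another fusion, compare two or three lengths, since excessive shortening could keep the domains from making contact. Nothing here requires shortening a cytosolic sensor.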